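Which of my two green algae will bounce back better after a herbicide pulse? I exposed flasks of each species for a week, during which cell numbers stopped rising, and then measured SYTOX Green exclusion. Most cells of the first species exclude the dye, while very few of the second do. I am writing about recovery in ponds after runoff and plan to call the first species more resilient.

The usual approach treats dye-excluding cells as future growers, but arrested cells can stay intact without dividing again. A few competent cells can also repopulate a flask, so your ranking could reverse.

Wash several independent cultures per species and exposure schedule into herbicide-free medium, alongside untreated controls. Check weekly until a preset deadline, and confirm growth by subculturing. Compare the fractions of cultures that regrow, with binomial intervals, and keep watching the negatives afterward. Staining may prove predictive for your algae, but only following their regrowth will tell you.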